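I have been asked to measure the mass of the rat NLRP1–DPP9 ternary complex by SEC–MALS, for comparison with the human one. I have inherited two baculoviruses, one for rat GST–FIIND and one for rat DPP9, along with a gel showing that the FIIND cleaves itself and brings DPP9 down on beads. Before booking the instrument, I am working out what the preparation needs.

Where would my extra UPA come from? Human FIIND holds together after cleavage, releasing too little. Its weak binary complex passes pull-down and gel filtration, then dissociates during SEC–MALS, leaving DPP9 dimer. My gel therefore cannot establish ternary assembly.

I will add a virus encoding SUMO joined directly to rat UPA's first residue, so cellular proteases expose the native end. Rat protein may behave differently, and labs report mixed results, so I will prepare batches with and without it, looking for a leading peak roughly 50 kDa above the dimer.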